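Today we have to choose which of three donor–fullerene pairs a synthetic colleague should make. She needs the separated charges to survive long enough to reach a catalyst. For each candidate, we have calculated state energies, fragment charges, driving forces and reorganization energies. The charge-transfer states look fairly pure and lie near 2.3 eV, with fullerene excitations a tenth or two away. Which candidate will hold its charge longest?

Your ranking depends on the recombination couplings, squared. With neighbors this close, two-state fragment charge difference can overshoot those couplings by up to a hundredfold, even for fairly pure states, while separation couplings move perhaps threefold. The distant ground state offers no protection, because the gap multiplies any mixing error.

So diagonalize the charge-difference matrix over the ground and all low excited states together. Rotate the Hamiltonian accordingly, rediagonalize within neutral and charge-transfer blocks, and calculate lifetimes from the elements between blocks. Laboratories report mixed findings, so add states and see whether your ranking holds.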